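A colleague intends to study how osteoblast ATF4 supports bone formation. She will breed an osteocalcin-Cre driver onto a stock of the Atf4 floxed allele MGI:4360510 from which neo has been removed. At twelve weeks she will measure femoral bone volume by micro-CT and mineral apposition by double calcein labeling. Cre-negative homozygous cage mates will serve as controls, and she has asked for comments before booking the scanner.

The control group needs validating. Homozygotes of this line, in at least one colony, fail to induce detectable ATF4 in injured sensory ganglia even without Cre. Reports of small eyes, low weight and poor survival point to a defect throughout the body. That does not establish what happens in bone, but she should assume deficiency there, and she cannot count on neo removal having cured it. If both groups are short of ATF4, similar scans would hide a real role in bone formation.

She should blot ATF4 in bone or primary osteoblasts from roughly three Cre-negative homozygotes and three wild-type littermates. For cultured cells, she can include samples with and without an inducer such as thapsigargin, confirming the stress independently by PERK phosphorylation. The comparison counts only if the wild-type band is clear.

Matching bands would let her confirm loss after Cre and continue. A weak or absent band would call for wild-type controls and either a validated allele or osteoblast-directed knockdown. My recommendation is to run the blot now and book the scanner afterward.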